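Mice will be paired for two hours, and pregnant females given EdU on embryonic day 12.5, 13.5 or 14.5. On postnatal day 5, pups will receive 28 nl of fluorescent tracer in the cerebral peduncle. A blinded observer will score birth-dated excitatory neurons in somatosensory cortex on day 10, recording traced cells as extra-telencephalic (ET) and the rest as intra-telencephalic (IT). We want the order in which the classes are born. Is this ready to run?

Comments: Uncertain conception time is the usual worry, but two-hour pairing settles it for cohorts a day apart.

The weaker assumption is that one treatment reaches all its intended targets. When coverage varies among cells, the missed ones are counted as something they aren't. Cultures given premixed plasmids show the pattern: many cells express only some, for unknown reasons, so complete expression must be verified cell by cell.

Here coverage depends on birth date, the very variable under study. Small peduncle injections mainly label day 13.5 neurons and miss the day 12.5 cohort, which also lacks callosal labeling. Nearly that whole cohort would be recorded as IT, which can reverse the apparent order. Revise the protocol so that IT identity requires a positive signal.

1. Inject the corpus callosum on postnatal day 5, before transient axons are pruned.
2. Saturate it with 0.5% fluorescent cholera toxin B, using two sites of about 460 nl each, at no more than 9 nl per second.
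3. Examine the opposite hemisphere on day 10, expecting label in most upper-layer neurons and roughly 30% of those in layers 5B and 6. Reject poor fills.
4. Score callosally traced neurons as IT. Keep peduncle tracing as a second color in some pups, and report neurons unlabeled by either route separately.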